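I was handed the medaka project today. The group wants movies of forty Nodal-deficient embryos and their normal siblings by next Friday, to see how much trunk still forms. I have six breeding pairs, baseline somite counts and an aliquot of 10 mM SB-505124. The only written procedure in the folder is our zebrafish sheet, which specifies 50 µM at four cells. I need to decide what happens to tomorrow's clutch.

I cannot borrow that timing, since medaka dosed before the blastula stage break apart. Starting early would just cost me the clutch. I will keep the eggs untreated at 28 °C until they look like stages 10–11, around 6–8 hours old, then give 7.5 µM continuously, starting before gastrulation. That means 3 µL of stock in 4 mL. I expect whole embryos with somites missing, serious neural defects and frequently one eye. These conditions are not a proven optimum, so I will first compare survival and anatomy with solvent-treated siblings.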